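A loose patch of fish schools near a survey line may be logged as several sightings, while a similar patch far away becomes one. Distant sightings are then scarcer but bigger, with no fish lost. Whenever grouping varies, the number of groups stops tracking the quantity present.

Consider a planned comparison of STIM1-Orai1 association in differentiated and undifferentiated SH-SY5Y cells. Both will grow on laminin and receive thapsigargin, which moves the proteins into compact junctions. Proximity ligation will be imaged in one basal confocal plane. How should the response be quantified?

The treatment itself changes grouping, so added material may appear as bulk instead of number. Protein pairs stand for schools, spots for sightings, and stimulation for distance. If neighbouring products coalesce, an untested possibility, counting would understate the response. Unlike biomass, however, spot area depends on amplification and threshold, and is only a relative index.

Spots can indeed broaden without increasing in number, so constant counts do not prove constant association. Findings vary between laboratories, which makes a local pilot necessary. Amplify stimulated, resting and single-antibody controls identically, and measure count, area and intensity at a single threshold. Select in advance the measure that most repeatably detects stimulation, then compare its change between the two cultures.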